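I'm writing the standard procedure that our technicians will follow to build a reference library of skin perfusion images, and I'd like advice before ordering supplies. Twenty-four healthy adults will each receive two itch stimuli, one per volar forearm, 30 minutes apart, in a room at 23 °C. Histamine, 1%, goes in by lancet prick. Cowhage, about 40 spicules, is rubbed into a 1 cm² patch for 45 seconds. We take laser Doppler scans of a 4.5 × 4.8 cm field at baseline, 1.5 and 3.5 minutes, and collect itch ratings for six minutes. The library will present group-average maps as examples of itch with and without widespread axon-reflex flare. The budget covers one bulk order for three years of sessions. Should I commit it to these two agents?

The contrast between these agents was established on healthy human forearm skin, which is the setting proposed. Histamine activates mechanically insensitive C fibers that drive a broad axon-reflex flare. Cowhage acts through its protease, mucunain, largely on polymodal fibers, and typically causes clear itch with little spreading vasodilation. The dose, delivery and room temperature are all conventional.

Rubbing and spicule penetration can raise perfusion within the cowhage patch, which would matter if the library promised no vascular response. It promises only the absence of widespread flare, and a 1 cm² patch is easily distinguished from that in a field of about 22 cm². A large histamine flare may reach the edges, and may still be growing at 3.5 minutes, but it should be plainly developed by then, and the maps are examples rather than measurements of maximum area. Carryover is unlikely to matter with opposite arms, a 30-minute interval and baseline scans, since the reflex is local. Individual responses vary, but averaging 24 people should preserve so large a difference, and the ratings will show whether both agents produced itch.

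The real departure from a single study is the three-year supply. Cowhage is a natural product whose potency varies between lots and depends on an active enzyme. A weak lot could give a convincingly quiet map simply because it caused little itch. Nothing indicates that this will happen, but there is only one purchase. Histamine solution likewise has a finite shelf life.

The pairing is right, with high confidence, and the order should go to these two agents. Before paying, confirm on a few volunteers that a sample of the actual cowhage lot itches, and obtain expiry dates and storage conditions that cover the full three years.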